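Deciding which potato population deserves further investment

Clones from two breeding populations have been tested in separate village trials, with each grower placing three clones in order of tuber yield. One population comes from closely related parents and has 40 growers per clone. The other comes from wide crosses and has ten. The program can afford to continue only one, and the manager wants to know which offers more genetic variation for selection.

A quick comparison of fitted variances could lead you to abandon the more variable population. Where clones differ greatly, the strongest seldom lose and the weakest seldom win. Their scores become so uncertain that a weighted analysis nearly ignores them. The resulting shortfall in genetic standard deviation (SD) increases with wider spread and lower replication, and the wide crosses may have both.

**Check replication.** Allow about 30 growers per clone if genetic SD is less than double the residual SD. Be prepared for more than 100 if it is greater. Treat these as rough guides, since field evidence at wide spreads is lacking.

**Diagnose each population.**

1. Obtain clone means m from a normal-error Thurstonian model, with the reference mean set to zero and residual variance to one.
2. Take covariances from the inverted observed information matrix. Solve for quasi-variances q that minimize the pairwise sum of [log(qi + qj) − log Var(mi − mj)]².
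3. Inspect q plotted against m. Mild upward curvature is ordinary, while explosive growth at the ends warns of a low SD regardless of convergence. Flag clones that are invariably top or bottom, as no finite mean exists for them.
4. Estimate genetic variance Vg by REML, modeling m with an intercept, random clone effects and weights 1/q. If heritability is wanted, use 1 − v/(2Vg), where v is the mean prediction error variance of clone differences.
5. Generate artificial yields for the actual allocation, using the fitted SD and considerably larger ones. Rank them, redo both stages, and log bias and fitting failures.

**Make the decision.** Each SD is relative to its own trial's residual SD, so comparing them assumes similar noise. If much larger true SDs produce estimates like the one observed, do not reject that population for lack of variation. Add growers, and report only clone order meanwhile. Excluding flagged clones also compresses the spread, and no standard multiplier repairs it.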